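A common test setting flatters whichever candidate happens to work best there.

Chemists may compare photocatalysts in a solvent rich in DMSO, because greasy iridium complexes dissolve in it. Illuminated deazaflavin, however, attacks DMSO and hastens its own destruction. It ranks lower than its performance in water would justify.

Biochemists usually compare protein-cutting enzymes near neutral pH. This undersells caspase-8, which cleaves its target gasdermin E much better in mild acid, by a mechanism still unknown. The chemistry differs, but both rankings depend on an unexamined default.

**Exercise**

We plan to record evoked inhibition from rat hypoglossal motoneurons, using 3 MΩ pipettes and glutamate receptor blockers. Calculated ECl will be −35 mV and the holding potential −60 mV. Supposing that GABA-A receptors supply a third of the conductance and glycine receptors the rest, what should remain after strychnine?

**Solution**

Two receptors are being ranked at a lone voltage, so either could be handicapped as the catalyst is by solvent, or the enzyme by pH. A third remains if their reversals agree. But cochlear nucleus GABA currents can reverse 10–15 mV below glycine currents, and up to roughly 30 mV below ECl. Similar shifts here could leave a tiny or even outward current, and GABA might be overlooked.

That observation is unexplained and labs differ, so treat it as a possibility to test in motoneurons. Because each current vanishes at its own reversal, measure slopes instead of seeking an optimum. Step every cell from −105 to +15 mV before and during strychnine, confirming the remainder with gabazine. Correct for junction potential and series resistance, subtract for glycine, and compare both reversals and the slope conductances at −60 mV.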